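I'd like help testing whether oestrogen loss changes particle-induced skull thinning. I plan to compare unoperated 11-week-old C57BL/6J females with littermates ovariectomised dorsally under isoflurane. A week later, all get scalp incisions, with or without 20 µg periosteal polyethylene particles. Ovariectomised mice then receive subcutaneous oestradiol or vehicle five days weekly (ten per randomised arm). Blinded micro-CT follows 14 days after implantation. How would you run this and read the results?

I'd start by asking what each comparison contains. There are six groups: intact, ovariectomised with vehicle and ovariectomised with oestradiol, each with or without particles. Hormonal status can change skull growth by itself, but subtracting each condition's incision-only group should remove that baseline difference.

The intact mice also escape an operation and repeated injections. Would those cancel too? They would if they affected bone equally with and without particles, but not if they altered the inflammatory response to the particles. To mimic a substantial oestrogen effect, that influence would have to outlast a week's recovery or arise from brief handling, in animals that all undergo anaesthesia and scalp surgery anyway. I think a modest contribution is likelier than a dominant one. More importantly, the oestradiol and vehicle arms share both the operation and the injections, so the design already contains a comparison free of this problem.

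I also wonder whether replacement really recreates the intact state. It starts after a week of deficiency, comes in pulses and leaves other ovarian hormones missing. A high dose could suppress resorption well beyond normal, so I'd choose a physiological one and check uterine weights at the end.

I'd run the six groups with ten mice each, preferably giving the intact animals sham ovariectomy and vehicle to tighten that comparison. I'd measure thickness and bone volume in a fixed region around the sagittal suture, using one threshold, and test the interaction between particles and hormonal condition. If particle-induced loss is greater with vehicle than in intact mice, and oestradiol reverses this, oestrogen loss worsens thinning. If it is smaller and oestradiol restores it, oestrogen loss blunts the response. Equal losses from different baselines would suggest no modification. A difference from unoperated mice that oestradiol fails to reverse is one I would not attribute to oestrogen.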